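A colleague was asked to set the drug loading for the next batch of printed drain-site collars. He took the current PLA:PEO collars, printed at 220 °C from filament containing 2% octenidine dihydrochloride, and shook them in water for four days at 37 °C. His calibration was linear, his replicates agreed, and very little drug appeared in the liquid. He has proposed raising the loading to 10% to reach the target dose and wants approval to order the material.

The order should wait, because this test cannot show that the collars need more drug. At the printing temperature, octenidine can become sparingly soluble in water while staying antimicrobial. If the water was saturated, a fivefold load would barely change the reading, and the present collars might already be capable of releasing nearly everything.

He should heat drug at 220 °C for five minutes, also reproducing the filament extrusion, and determine its solubility at 37 °C in 2 wt% Tween 20. Comparing heated and unheated powder in water will check the explanation, which rests on little published evidence. He should then repeat release in the Tween solution at a volume no smaller than 3 × drug load / heated-drug solubility. Water and simulated wound fluid should run beside it, each with its own standards and drug-free collars.

High release in Tween would implicate the water. Low release in both, with drug recoverable from the collars, would implicate the polymer. Since surfactant probably overstates the dose reaching tissue, the final loading should also rest on the wound-fluid results and an antibacterial test.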